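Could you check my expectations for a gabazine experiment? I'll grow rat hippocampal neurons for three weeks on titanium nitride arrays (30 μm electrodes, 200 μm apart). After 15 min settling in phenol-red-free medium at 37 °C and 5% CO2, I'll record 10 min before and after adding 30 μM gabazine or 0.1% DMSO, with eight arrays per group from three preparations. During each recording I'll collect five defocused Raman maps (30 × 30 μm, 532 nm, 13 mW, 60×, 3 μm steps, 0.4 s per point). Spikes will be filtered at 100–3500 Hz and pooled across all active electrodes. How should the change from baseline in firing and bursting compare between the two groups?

By three weeks, I expect these cultures to have mature GABA-A inhibition and spontaneous network bursts. Gabazine at 30 μM should block essentially all synaptic GABA-A currents, letting recurrent excitation recruit the network more completely. DMSO at 0.1% should do little beyond a brief disturbance from the addition.

Could the laser change activity enough to confuse that? Each map has about 100–120 points, so five take roughly 200–240 seconds of each 600-second recording. That is a substantial fraction, but water absorbs only around microwatts of this beam, there is no phenol red to absorb more, and defocusing lowers the peak intensity. Illuminated cells could still be stressed. However, the maps total 0.0045 mm², against roughly 2 mm² for a typical 60-electrode grid, or about 0.2%. A few affected neurons would have to redirect the whole network to rival disinhibition throughout the bath. That seems unlikely, and the vehicle arrays receive the same illumination.

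I also consider light striking titanium nitride, which absorbs well and can produce local heating and electrical transients. The filter removes slow shifts, although sharp edges could pass as spikes. Even one false event per point would give only about 500–600 per recording, against roughly tens of thousands of pooled spikes in an active culture. They would also occur before and after dosing in both groups. Keeping maps off the electrodes is sufficient precaution.

I therefore expect a clearly larger change with gabazine: pooled firing should rise, a greater share of spikes should fall within bursts, and bursts should become stronger, usually longer and more synchronized across electrodes. Vehicle arrays should stay near baseline. Burst frequency itself is less predictable, because larger bursts can be followed by longer pauses. I would compare each array's change from its own baseline between groups and attribute the difference to gabazine.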